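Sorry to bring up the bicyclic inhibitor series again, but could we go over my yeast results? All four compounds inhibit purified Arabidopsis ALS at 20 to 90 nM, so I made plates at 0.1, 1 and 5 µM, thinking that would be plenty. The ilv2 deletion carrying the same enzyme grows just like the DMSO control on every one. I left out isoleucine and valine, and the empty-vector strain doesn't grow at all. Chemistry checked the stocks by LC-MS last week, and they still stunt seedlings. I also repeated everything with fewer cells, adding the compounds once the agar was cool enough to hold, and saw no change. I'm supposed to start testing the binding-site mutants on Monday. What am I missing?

My best bet is that too little compound is staying inside the yeast. Efflux and poor uptake can leave nanomolar enzyme inhibitors inactive at 5 µM, even when they work on seedlings, so you may need hundreds of times the enzyme IC50. The usual fix is a pump-deficient host, such as pdr1 pdr3 or pdr5 snq2 yor1. If your compounds are weak acids, like many ALS inhibitors, keeping the medium near pH 4.5 should also help them enter, though the best pH may differ between compounds.

The next possibility is too much ALS. With a strong promoter or a 2-micron plasmid, a small uninhibited fraction can support full growth, so move to a CEN plasmid and weaker promoter if that applies. Less likely, the compounds are binding to the agar or precipitating, which a liquid test will help reveal.

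Before Monday, run threefold dilutions from 100 µM, solubility permitting, in minimal liquid medium with only the required supplements. Try each compound buffered at pH 4.5 and pH 6, with matching DMSO controls. Start at OD 0.01, hold DMSO at 1% and read for 48 hours. Include sulfometuron methyl as a positive control, and repeat the top doses with isoleucine and valine, which should rescue true ALS inhibition. If you can borrow a pump mutant, run it beside its parent too. Sensitivity in just the mutant points to efflux, although a negative tells you little because yeast's own ALS may be insensitive.

If higher doses work and the amino acids rescue, go ahead with a dose series around that new IC50 at each compound's better pH. If only sulfometuron works, access is the likely problem, so delete PDR5 in your strain or rebuild in the multiple mutant. If even sulfometuron barely works, lower expression first.

Hold the mutant growth tests until wild-type ALS gives clear inhibition, because at present everything would look resistant. You can still use Monday to check which mutants complement. If the series stays inactive in a sensitized host, compare the mutants in your purified enzyme assay, which answers the binding-site question more directly anyway.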